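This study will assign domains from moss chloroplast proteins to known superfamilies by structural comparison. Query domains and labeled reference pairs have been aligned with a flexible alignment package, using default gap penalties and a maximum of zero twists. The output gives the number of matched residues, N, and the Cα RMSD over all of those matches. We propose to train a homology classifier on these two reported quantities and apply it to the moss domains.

The reported RMSD will be used directly. RMSD from a flexible aligner loses discriminating power when fragments are superposed independently, because unrelated domains can then fit closely despite different overall arrangements. Such output calls for refitting the matches on the original coordinates. Here, no twists were permitted, so every value already comes from one rigid superposition of all matched residues. Refitting would return the same number.

Reference pairs will be divided into training and test sets by superfamily. Each pair will receive the score s = RMSD − mN. We will select the slope m and the threshold to maximize rejection of unrelated training pairs at 90% sensitivity, then fix both before testing. Sensitivity and true negative rate will be reported for the test set, with separate figures for random pairs and sequence-similar decoys.

Moss domains scoring below the threshold will receive provisional assignments. Those supported only by a widely shared fold will require further evidence of ancestry, and near misses suggesting hinge movement will be examined manually.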